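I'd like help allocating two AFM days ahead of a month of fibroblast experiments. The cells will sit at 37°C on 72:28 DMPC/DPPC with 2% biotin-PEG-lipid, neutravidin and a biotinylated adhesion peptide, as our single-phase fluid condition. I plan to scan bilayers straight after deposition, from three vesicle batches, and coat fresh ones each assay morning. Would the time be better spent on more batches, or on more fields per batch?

Before counting replicates, look at what gets replicated. Every scan is of a precursor, and its melting range ends only about six degrees below your working temperature. Materials so near a change of state can be pushed across it by later processing, and repeating the earlier measurement just makes you more confident about the wrong object.

The later processing here is your morning coating. All three batches could look smooth, and you could still spend a month attributing cell behaviour to a uniform fluid that the cells never touched.

Around this composition, binding neutravidin appears to induce gel domains smaller than 300 nm. A quick optical check on assay day won't catch them, because the surface looks even and recovers fully after bleaching.

Spend the first day on paired images. Scan 3 µm fields at 37°C, add neutravidin in the liquid cell at assay loading, allow an hour, and scan again. Accept fewer fields to make room for this.

Between AFM days, measure diffusion of labelled neutravidin on 72, 80, 90 and 100% DMPC, with support, anchors, temperature and loading matched. Pick a mixture safely within the range that diffuses like pure DMPC, probably around 90%. Use the second day for before-and-after images of that mixture from three batches.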